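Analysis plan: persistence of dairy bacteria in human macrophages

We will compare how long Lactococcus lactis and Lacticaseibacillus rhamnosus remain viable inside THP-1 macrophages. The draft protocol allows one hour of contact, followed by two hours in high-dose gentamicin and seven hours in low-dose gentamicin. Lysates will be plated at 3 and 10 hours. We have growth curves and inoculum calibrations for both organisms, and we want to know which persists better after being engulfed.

We will amend the draft to remove the seven hours of low-dose gentamicin. Macrophages take up aminoglycosides by pinocytosis, so continued exposure can kill internalized bacteria. The more sensitive species could then appear less persistent despite identical treatment.

Killing curves in culture medium will identify the lowest dose that eliminates both species within two hours. After that treatment, wells will receive three warm, drug-free washes. Baseline wells will be lysed and plated, and the remainder will receive medium without any antibiotics, including penicillin and streptomycin. Final wells will be inspected, washed and lysed at 10 hours.

The primary outcome is final colony-forming units (CFU) divided by baseline CFU. Supernatants will be plated after washing, midway and before final lysis to confirm that their CFU per well remain small relative to lysate CFU. Substantial regrowth in a pilot will prompt better killing and washing, periodic medium changes or an earlier endpoint.

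The drug's effect on these species inside cells is uncertain, so the pilot will include wells with and without continued gentamicin.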